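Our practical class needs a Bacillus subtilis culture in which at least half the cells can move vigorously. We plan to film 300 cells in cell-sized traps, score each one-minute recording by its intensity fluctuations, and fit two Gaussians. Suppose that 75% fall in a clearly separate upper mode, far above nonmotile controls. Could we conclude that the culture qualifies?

You are sorting individuals by a brief observation, which can mistake a temporary lull for a lasting trait. In tight traps, capable swimmers pass through long slow spells, so the lower mode overstates how many cells stay slow. That may well happen in your videos.

But consider which way the error runs. It places capable cells in the lower group, whereas a cell in your upper group has shown that it can move vigorously. Following each cell through sliding windows could rescue some of the remaining 25%, which would only widen your margin.

So yes, the culture would qualify. Keep the whole-recording fit, and report that at least about three quarters of the cells are capable of vigorous motion.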